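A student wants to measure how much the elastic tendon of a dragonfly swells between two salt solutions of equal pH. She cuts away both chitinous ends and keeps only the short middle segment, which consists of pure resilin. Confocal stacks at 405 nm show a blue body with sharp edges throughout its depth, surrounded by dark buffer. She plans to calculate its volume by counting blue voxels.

**1. When does counting blue voxels exaggerate resilin volume?**

It tends to do so in thick composites such as froghopper pleural arches, where chitinous cuticle shares the blue glow. Resilin there needs Acridine Orange staining.

**2. Does that concern apply to her specimen?**

It does not. She kept only pure resilin, so no cuticle remains to be miscounted, and the edges are clearly visible.

**3. How should she obtain the swelling ratio?**

She should threshold the blue signal as planned, multiply each count by the calibrated voxel volume, and divide the swollen volume by the initial one.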